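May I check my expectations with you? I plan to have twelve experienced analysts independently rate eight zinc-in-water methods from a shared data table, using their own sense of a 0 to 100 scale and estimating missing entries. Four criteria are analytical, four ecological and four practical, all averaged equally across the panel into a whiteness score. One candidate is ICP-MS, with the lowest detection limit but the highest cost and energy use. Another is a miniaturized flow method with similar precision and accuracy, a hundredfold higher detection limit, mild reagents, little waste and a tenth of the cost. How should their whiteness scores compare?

With equal averaging, each criterion supplies a twelfth of the whiteness score, so ecological and practical merits together carry two thirds. Detection limit is just one criterion. Even if the panel gave ICP-MS 100 and the flow method zero for it, that would be worth only about eight points overall.

Precision and accuracy should come out about level, and ICP-MS may gain a little more for scope. The flow method should win on waste, energy and cost, and probably on reagent hazard and simplicity. As a rough illustration, a 40-point advantage on five criteria adds about 17 points, while losing 60 on detection limit and 20 on scope costs about seven. That leaves it around ten points ahead.

I wonder whether personal scales and guessed entries could overturn that. Each analyst rates both methods, though, so being generous or harsh largely cancels in the comparison, and averaging twelve people reduces individual quirks. A reversal would need much of the panel to favour ICP-MS heavily on the unknown entries, enough to outweigh several clear disadvantages already in the table. I see no reason to expect that, so subjectivity should mainly affect the size of the gap.

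I'd expect the miniaturized flow method to have the higher whiteness score, with ICP-MS leading on the analytical group but trailing on the ecological and practical groups.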